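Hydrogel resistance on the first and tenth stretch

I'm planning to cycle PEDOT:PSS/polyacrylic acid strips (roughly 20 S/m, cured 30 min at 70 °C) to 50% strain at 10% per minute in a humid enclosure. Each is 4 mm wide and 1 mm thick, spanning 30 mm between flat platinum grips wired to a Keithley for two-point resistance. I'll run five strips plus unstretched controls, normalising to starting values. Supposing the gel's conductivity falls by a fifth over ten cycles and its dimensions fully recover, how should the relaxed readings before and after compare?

A two-point reading includes the platinum contacts and leads, which add resistance and could dilute the change in the gel. How much this matters depends on the resistance of the strip itself. With a 30 mm span, a 4 mm² cross-section and a conductivity of 20 S/m, that is about 375 Ω. Broad platinum faces clamped onto a wet, electronically conducting gel should add roughly a few ohms to a few tens of ohms. Even 20 Ω would only turn a 25% rise into about 24%, so the two-point arrangement is adequate.

Because the dimensions recover, relaxed resistance varies inversely with conductivity. A fall from 20 to 16 S/m multiplies it by 1/0.8, so the readings should go from about 375 Ω to about 470 Ω, giving a normalised value close to 1.25. The unstretched controls should stay near 1.00 over the roughly 100 minutes of cycling in the humid enclosure. Expect the relaxed reading after the tenth stretch to be about a quarter higher than at the start.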